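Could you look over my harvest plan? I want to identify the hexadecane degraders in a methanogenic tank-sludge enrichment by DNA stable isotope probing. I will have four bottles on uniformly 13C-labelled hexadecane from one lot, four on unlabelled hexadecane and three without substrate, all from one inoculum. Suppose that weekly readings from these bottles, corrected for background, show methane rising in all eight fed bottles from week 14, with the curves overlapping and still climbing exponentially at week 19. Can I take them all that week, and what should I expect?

Yes, take them together in week 19.

A single date causes trouble when the labelled bottles run behind. Methanogenic enrichments can start on uniformly labelled hexadecane many weeks later than on the ordinary compound, for reasons that remain unknown. A date read from the unlabelled curve then compares different growth stages and may give too little labelled DNA.

Your readings settle that question. They come from the very bottles you will harvest, with your culture and your reagent lot, and the two sets of curves coincide. All eight bottles are active and in the same phase, so staggering the harvest would gain you nothing.

Record a final methane value, collect the cells, and extract and fractionate both treatments in the same way. You can expect gradients that represent corresponding growth stages. Organisms that assimilated enough labelled carbon should have DNA shifted towards the denser fractions relative to the unlabelled control. A different lot or culture would need its own curves, but for this run, keep your shared date.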